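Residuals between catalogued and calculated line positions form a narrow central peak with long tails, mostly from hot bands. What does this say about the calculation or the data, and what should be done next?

Most likely, the calculation is sound for well-studied levels and less accurate for the more highly excited states that hot bands reach, which usually contribute little to the fit. However, hot-band lines are also weaker, more often blended and more often extrapolated in catalogues, so the histogram alone cannot tell you which side is wrong.

The quickest test is to plot residuals against upper J, band by band, coloured by catalogue source. A constant offset suggests a vibrational energy error, while a smooth drift suggests rotational or distortion terms. If the pattern recurs in every band sharing a state, and those lines were measured and correctly labelled, the calculation is responsible. Refit with those levels included, or substitute empirical energies if you only need accurate positions. A sharp excursion over a few J values, often changing sign, points to a missing or misplaced resonance.

Next, consider mismatched lines, because approximate vibrational labels become unreliable as states mix. These give isolated large residuals or pairs of opposite sign. Rematch using J, symmetry, lower-state energy and intensity before doing any refitting. If residuals equal one or two rotational spacings (each about 2BJ for a linear molecule with rotational constant B) in strong and weak lines alike, the catalogue's P/Q/R labels, and hence upper J, may be wrong. In that case, first pair its lines with its parent list using only lower-state assignment, wavenumber and intensity, and correct any wrong upper labels.

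If the tails instead follow one source or the weakest lines, suspect the catalogue. Its reference and uncertainty codes should show whether you are simply comparing two calculations. For measured lines, use combination differences: transitions sharing an upper level should give the same energy once reliable lower-state energies are added. Disagreement suggests a blend, misassignment or calibration error, which justifies correcting or downweighting the entry. Where this test is impossible, go back to a measured spectrum or compare with an independent line list.

Also divide the residuals by their stated uncertainties, since mixing precise and imprecise data produces long tails by itself. If the tails disappear, there may be nothing to fix.

Report cold and hot bands separately, giving the median, median absolute deviation, RMS and 95th percentile of the absolute residuals. Avoid clipping the tails, as those lines matter increasingly at higher temperatures.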